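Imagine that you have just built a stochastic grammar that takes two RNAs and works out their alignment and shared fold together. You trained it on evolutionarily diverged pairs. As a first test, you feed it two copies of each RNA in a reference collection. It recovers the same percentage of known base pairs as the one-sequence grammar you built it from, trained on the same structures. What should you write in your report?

If you write that the two models are equivalent, you may be overlooking a pile of false pairs. You measured sensitivity, correct pairs over known pairs, and that number never charges you for a wrong guess.

Think about what training may have taught the model: positions that stay the same tend to be paired. Now you show it two copies, in which everything stays the same. Even loops begin to look like stems.

So calculate positive predictive value too, correct pairs over predicted pairs, and be prepared for a drop approaching ten points. Divide sensitivity by that value and you have predictions per known pair. If that has climbed while sensitivity has stood still, you have caught the model overcalling. Do measure it yourself, because the evidence is slim and the mechanism is an inference.

Then repeat the test with relatives at about 55–80% identity, scoring just the original RNA. Those are the partners you want in practice. When all you have is a copy, use the one-sequence grammar.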